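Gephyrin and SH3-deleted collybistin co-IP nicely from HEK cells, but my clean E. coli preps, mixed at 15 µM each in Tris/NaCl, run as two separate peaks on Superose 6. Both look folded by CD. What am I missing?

My best bet is that your clean gephyrin is all trimer. Even without its SH3 domain, collybistin needs higher gephyrin oligomers or lipid to form a complex that survives the column, probably because assembly requires E-domain dimerisation, which trimers suppress. HEK cells can supply both.

Keep the higher oligomers (around 1.2 MDa) from your preparative run, and test both pools with and without equimolar Folch fraction I brain lipids, dissolved in 1% dodecyl maltoside (DDM). Incubate for 30 minutes on ice, spin, and run in reducing buffer, adding 0.01% DDM for lipid samples. Look for both proteins in the void, most strongly with oligomers plus lipid. Run each alone with the same micelles, since lipids shift collybistin and aggregates also elute in the void. For a defined lipid, try PI(3,4,5)P3 in POPC with the oligomers. PI3P binds collybistin but is unlikely to help.

Weak complexes can also fall apart as the column dilutes them, so run gels across your existing fractions. Then immobilise gephyrin densely on beads, add 2 to 5 µM collybistin in 100 to 150 mM NaCl, and look for depletion from the supernatant against empty beads, without washing. If it binds, try loading 50 to 100 µM at lower salt, or crosslink briefly with 0.5 mM BS3 alongside single-protein controls. Exchange into HEPES first, since Tris quenches it.

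Failing that, check that both splice variants match your HEK constructs. Then compare HEK-purified gephyrin, washed in high salt, with and without lambda phosphatase. Loss of binding points to phosphorylation, and to mammalian or insect expression as the fix, though a phosphomimetic at Ser325 blocks assembly. If untransfected HEK lysate rescues your bacterial pair, suspect lipid, a bridging factor or a modifying enzyme. Co-flotation on brain-lipid liposomes would be my fallback.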